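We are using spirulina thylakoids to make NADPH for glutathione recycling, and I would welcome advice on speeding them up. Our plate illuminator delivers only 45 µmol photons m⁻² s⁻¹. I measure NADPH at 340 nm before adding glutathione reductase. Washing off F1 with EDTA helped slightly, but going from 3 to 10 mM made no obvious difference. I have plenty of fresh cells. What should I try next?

Most people would reach for more EDTA or longer sonication. That is unlikely to help by itself, because EDTA also dislodges the phycobilisomes that gather light. On a weak illuminator, you surrender in excitation much of what you win by releasing protons.

Use your spare cells to make replacement antennae. Lyse them in 0.8 M potassium phosphate, pH 7.0, at 20 °C, treat with 2% Triton X-100 for 30 minutes, and clarify. Spin through 0.25–2 M sucrose steps at 150,000 × g for 16 hours, and recover the blue 0.75–1.0 M band.

Wash your 10 mM preparation and an unstripped control twice in buffer with 10 mM MgCl₂. Mix each, at 5 µg chlorophyll/mL, with antennae supplying about 18 µg/mL phycocyanin and 9 µg/mL allophycocyanin. Keep them dark for 20 minutes at room temperature, pellet, and assay. Increase the antennae until nothing more is gained.

Roughly twice the control rate is plausible, though that extrapolates from Synechocystis. Check whether you approach the reconstituted control with 2 mM ADP plus 5 µM FCCP.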